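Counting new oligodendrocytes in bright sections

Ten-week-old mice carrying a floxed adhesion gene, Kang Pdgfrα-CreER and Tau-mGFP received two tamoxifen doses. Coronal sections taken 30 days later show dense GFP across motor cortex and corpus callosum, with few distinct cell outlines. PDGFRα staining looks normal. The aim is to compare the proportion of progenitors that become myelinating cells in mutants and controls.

Likely cause: This driver and reporter can produce widespread, seemingly nonspecific labeling together, although the driver behaves well with Rosa26-YFP. The evidence is narrow, and neuronal recombination remains an untested explanation.

What is unlikely to work: The pattern can appear by day 7 and after just one dose, so earlier collection or less tamoxifen offers little hope.

Remedy: Rebuild the cross with Rivers Pdgfrα-CreERT2, a different, less efficient line whose identity you should verify with the supplier. Before scaling up, require distinct cells in GFP/PDGFRα stains at days 7 and 30, with vehicle and Cre-negative controls. Some progenitors will be green, and that fraction should match across genotypes. Score green cells lacking PDGFRα as myelinating if they bear internodes and premyelinating otherwise.

Confirmation: Assay deletion independently, because roughly half of progenitors may retain the gene. Then repeat the comparison, especially if negative, using Kang without Tau-mGFP. Start 0.2 mg/mL EdU in drinking water on day 7, continue for about 24 days, ensure almost every progenitor is labeled, and compare EdU/CC1 double-positive densities.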